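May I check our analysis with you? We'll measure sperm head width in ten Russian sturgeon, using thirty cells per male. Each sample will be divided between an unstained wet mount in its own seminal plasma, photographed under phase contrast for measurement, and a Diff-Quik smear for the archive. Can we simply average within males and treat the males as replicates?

Averages depend on the cells keeping their size during preparation, since a distortion shared by all of them survives any amount of replication. Diff-Quik causes such a distortion in this species. It swells heads despite fixation, so Spermac is the better choice when heads and tails must be measured on stained smears.

That swelling requires the cells to go through the staining procedure, however, and the ones you measure never do. What happens on the archive slide can't affect the wet mount. Go ahead and calculate one mean per male, then report the overall mean and its confidence interval with a sample size of ten.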